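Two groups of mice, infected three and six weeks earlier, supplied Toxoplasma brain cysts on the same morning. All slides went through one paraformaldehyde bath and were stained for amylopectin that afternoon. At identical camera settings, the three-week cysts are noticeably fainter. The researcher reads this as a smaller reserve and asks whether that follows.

Dismissing the faint cysts as a preservation artifact would discard a biological difference. Brightness above background is approximately amylopectin content multiplied by a preparation factor. That factor drops when cysts are fixed and stored in cold methanol, making reserves seem smaller. These slides shared a paraformaldehyde bath and went straight to staining, so the factor is common to both groups and cancels in their ratio. Proceed normally: apply the same intensity bins, divide by each cyst's pixel total and report lower relative amylopectin at three weeks.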